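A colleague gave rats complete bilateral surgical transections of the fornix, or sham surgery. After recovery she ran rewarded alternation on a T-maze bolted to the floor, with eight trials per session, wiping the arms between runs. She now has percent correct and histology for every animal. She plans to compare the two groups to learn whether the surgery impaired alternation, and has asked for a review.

Compare the groups as planned, using each rat's percent correct as one observation, and report the difference with its confidence interval. A stationary maze can hide a deficit when a circuit is only partly silenced, because rats may get by on the look and feel of the arms. That situation calls for a pretrained condition in which the maze rotates between sample and choice. Her transections are complete and permanent, however, and such lesions usually impair the standard task. The fixed maze suits her question, and she can go ahead.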